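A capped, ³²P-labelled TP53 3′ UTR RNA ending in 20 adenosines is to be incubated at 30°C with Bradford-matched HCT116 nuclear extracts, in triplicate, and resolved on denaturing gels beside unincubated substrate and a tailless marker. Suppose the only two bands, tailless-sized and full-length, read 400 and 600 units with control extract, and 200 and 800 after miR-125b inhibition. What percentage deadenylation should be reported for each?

Let's imagine that we report the tailless share of each lane and it turns out to be wrong. What could the markers and protein matching have missed?

One possibility is that the bands carry different amounts of label per molecule. With a cap label, or body labelling through U, G or C, removing the tail removes essentially no radioactivity. With labelled ATP, we would undercount the product. For illustration, a body containing 100 adenosines would need a 1.2-fold correction, giving about 44% and 23%. That is a modest shift, and it applies only to that labelling choice. A label confined to the tail wouldn't give us a visible tailless band at all.

The other possibility is that some product is destroyed before we see it. To explain the difference, the inhibited extract would have to make as much tailless RNA and then selectively lose it. But its full-length band rises by the same 200 units that its tailless band loses, and both lanes total 1,000. With equal input and no smear or additional bands, we have no sign of such a loss, and the unincubated lane lets us check overall recovery.

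So we divide the tailless signal by the sum of both bands. We report 400/1,000, or 40% deadenylation, for the control extract and 200/1,000, or 20%, after miR-125b inhibition. That is a fall of 20 percentage points, or a halving of the fraction deadenylated at this incubation time.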